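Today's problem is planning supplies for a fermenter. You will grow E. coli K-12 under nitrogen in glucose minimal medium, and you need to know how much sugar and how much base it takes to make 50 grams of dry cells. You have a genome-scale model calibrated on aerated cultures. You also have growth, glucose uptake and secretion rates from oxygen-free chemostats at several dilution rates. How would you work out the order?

The usual approach is to shut off oxygen and solve, but that carries over an ATP charge that fermenting cells do not pay. Total maintenance is J = NGAM + GAM × μ, where μ is growth rate, NGAM is the non-growth-associated cost and GAM is the growth-associated cost. Fitted J is a residual, so it absorbs any overestimate of respiratory ATP. It reaches about 70 mmol/gDW/h in fast aerobic growth. Anaerobically it is about 20, and nearly flat with growth rate.

Keep the old values and you overcharge fast growth about threefold. The model ferments extra sugar to acids, and you order too much glucose and too much base. So replace them, in five steps.

First, tabulate your anaerobic rates, setting aside acetate, ethanol and formate for checking.

Second, close oxygen uptake and fix growth and succinate secretion at each culture's measured values. Use measured biomass composition if you have it.

Third, find the J at which minimum glucose uptake matches each measurement.

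Fourth, fit J against μ with both slope and intercept free. Accept a slope near zero. Merely shrinking the aerobic line preserves the wrong shape.

Fifth, make the intercept the maintenance reaction's lower bound, and put the slope in the biomass reaction in place of the old GAM. Change ATP, water, ADP, phosphate and protons together, keeping the ATP that serves as a building block.

Results from different laboratories are mixed, so check your predictions against those withheld products. Also compare fermentative ATP production with precursor costs plus four ATP per polymerized amino acid, together about 35 mmol/gDW/h in fast growth. A large surplus suggests inflated maintenance. Refit if the organism, substrate or growth limitation changes, or if the cells respire anaerobically.

Now divide the glucose and acid fluxes by μ and multiply by 50 grams. That gives you the sugar to buy and the acid to neutralize.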